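Does more effort always buy more product? Microbiologists deliver gene-editing DNA by letting donor bacteria mate with recipients. Add a great excess of donors and you can get fewer edited cells, because the usual vectors do nothing to limit repeated mating, and recipients die of it.

Or take dried root in a liquid-nitrogen mill, where a magnet throws an impactor back and forth. The top rate can leave coarser powder than a middling one, possibly because the field reverses before each stroke is complete. The mechanisms differ, but both curves have a summit that you can overshoot.

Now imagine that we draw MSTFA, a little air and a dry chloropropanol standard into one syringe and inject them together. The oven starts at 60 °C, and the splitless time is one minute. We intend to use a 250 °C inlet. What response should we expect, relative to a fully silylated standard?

You may be thinking that so much heat must finish the reaction. But temperature is our donor ratio, our milling rate, and we have gone straight to the top. MSTFA boils at around 130 °C and probably leaves a hot liner with its work undone. Predict full conversion and you are likely to overestimate your sensitivity.

The analogies cannot locate the summit. For 1,3-DCP and 3-MCPD it can lie near 100 °C, cool enough to hold the reagent, and even there you should expect just a third to a half of the reference response. Starting at 60 °C and climbing to 250 °C at 2 °C/s, with two minutes splitless, can bring that to between half and 85%. Not every laboratory sees this, so run four replicates each at 70, 100, 130 and 250 °C before you choose.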